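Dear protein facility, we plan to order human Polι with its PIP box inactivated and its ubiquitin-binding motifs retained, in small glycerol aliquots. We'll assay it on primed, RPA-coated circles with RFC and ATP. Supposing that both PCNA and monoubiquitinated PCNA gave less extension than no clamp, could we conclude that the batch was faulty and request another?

Dear colleagues, that test treats an unbound partner as a bystander, although it is still installed on the substrate. In that position it may block an enzyme that can no longer work with it. Your loaded clamp might do this to Polι, in which case a correctly made replacement would fail too.

We wouldn't call the batch faulty on that result. Human Polη without its three PIP boxes is inhibited by both clamps, apparently through obstruction of the primer end, and its ubiquitin-binding domain needs a PIP box to stimulate. Whether Polι behaves likewise needs testing.

Please judge catalysis from the no-clamp lane against a reference preparation, and confirm loading with wild type. Then omit RFC, which should abolish the drop if loading causes it. If basal activity is normal and the drop requires RFC, keep the batch.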